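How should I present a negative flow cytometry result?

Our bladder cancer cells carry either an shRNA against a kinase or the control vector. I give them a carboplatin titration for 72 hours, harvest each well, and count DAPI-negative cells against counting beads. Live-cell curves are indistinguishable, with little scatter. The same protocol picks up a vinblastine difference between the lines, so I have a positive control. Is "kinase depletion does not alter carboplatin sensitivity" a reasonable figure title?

That title needs a longer exposure behind it. DAPI exclusion tells you that a membrane is intact at harvest. A cell fatally damaged by carboplatin may stay intact for days and land in your live gate, so lines with very different fates could give matching counts. Low scatter does nothing to remove that error, and vinblastine is a timing control only for vinblastine.

Hidden resistance can be as large as an order of magnitude. However, the evidence is sparse and comes from protein staining, and delayed death is only the probable explanation. Here is how to find out whether it applies to your counts.

1. Most importantly, run a 120-hour exposure alongside the 72-hour one, with both lines, in at least three independent experiments.
2. Pick a density at which drug-free cultures keep dividing until the last harvest. In 96-well plates, start with 2,500 to 5,000 cells per well. Count extra wells when you add drug.
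3. Widen the titration at the low end, as prolonged treatment tends to reduce IC50s.
4. Divide counts by the same line's untreated count at that harvest. Fold resistance is IC50(shRNA)/IC50(vector). Build its confidence interval from the log ratios of the individual experiments.
5. To see whether proliferation differences account for late separation, compare GR = 2^[log(T/T0)/log(U/T0)] − 1, using treated (T), untreated (U) and starting (T0) live counts.
6. Verify a time-dependent ratio by another measure, such as PARP and caspase-3 cleavage at 120 hours. Colony formation after drug removal tests durable survival, while wells washed at 72 hours and counted at 120 help disentangle exposure length from harvest time.

Label each ratio with its duration. Continued overlap would support "No detectable effect after 72 or 120 hours of carboplatin." With your present data, use "No difference detected after 72 hours," and state in the legend that longer treatments were not examined.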